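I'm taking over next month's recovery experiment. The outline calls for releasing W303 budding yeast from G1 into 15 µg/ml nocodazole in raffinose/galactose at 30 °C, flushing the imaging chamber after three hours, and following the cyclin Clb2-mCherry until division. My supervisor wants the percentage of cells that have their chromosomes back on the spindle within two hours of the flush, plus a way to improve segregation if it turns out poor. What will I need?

Counting cells that lose Clb2 would only tell me how many activate APC/C, the enzyme that triggers its breakdown. In W303 under exactly these conditions, over half of full degraders begin with the checkpoint protein Mad2 still concentrated in foci, which generally means unattached chromosomes. Escape before attachment is finished is the best guess at why, though stale or unrelated spots might contribute. Either way, I need Mad2-GFP in the strain.

I'll start recording in G1, since that supplies each cell's baseline, and continue through division. A chamber without drug will run in parallel. Each Mad2 stack will have 11 planes at 0.3 µm spacing.

For Clb2, I'll remove background, smooth each trace and define onset as the beginning of a sustained drop. Cells that never leave arrest and those that degrade partially each get their own column.

For Mad2, the order is deconvolution, maximum projection, then a Laplacian-of-Gaussian filter to enhance spots. I'll keep the maximum per cell per frame. My rule is that Mad2 is localized when its value at onset is greater than 1.1 times its peak in the first 20 minutes, during G1. I'll rerun that with slightly different multipliers and adjacent frames.

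Positive drug-free cells, or a verdict that reverses with those tweaks, would mean recalibrating or adding a marker for kinetochores, the attachment sites. Foci that appear in arrest and are gone before onset would let me use Clb2 for recovery. Frequent persistence confined to treated cells, which I expect, means classifying each cell and following a fluorescently tagged chromosome to count missegregation.

There are two ways to cut errors, and both slow mitotic exit, which matters for our two-hour window. The APC-A mutant binds the APC/C activator Cdc20 more weakly, but can leave about 40% of cells with an undivided nucleus. I prefer a single GAL1-driven copy of MAD2, induced by adding 2% galactose to the raffinose culture an hour before G1 release. The surplus masks Mad2-GFP foci, so I'll run that strain separately and assess it by chromosome segregation.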